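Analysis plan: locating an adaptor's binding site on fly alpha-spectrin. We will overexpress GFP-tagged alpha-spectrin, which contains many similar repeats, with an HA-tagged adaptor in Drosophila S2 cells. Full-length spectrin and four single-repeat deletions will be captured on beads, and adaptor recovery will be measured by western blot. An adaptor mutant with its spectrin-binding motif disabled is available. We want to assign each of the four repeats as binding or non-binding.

A deletion pulldown measures binding by everything left in the protein, so it need not reveal what the missing piece could bind. In COS-7 overexpression pulldowns, talin1 recovers more Caskin2 without its R8 domain, even though R8 is a direct site. Whether spectrin behaves similarly is not established, but if it does, band strength alone would misclassify a repeat.

Each run will therefore include GFP alone, wild-type and deletion baits, each with normal and mutant adaptor. After confirming comparable adaptor inputs, we will calculate recovery as bound adaptor divided by captured bait. Gains removed by this correction will be attributed to bait amount.

Reduced recovery will count as evidence that the repeat contributes. Recovery of the mutant adaptor will suggest stickiness or another interface. Unchanged or increased recovery that requires the motif will keep the repeat a candidate and prompt fragment pulldowns to find additional sites.

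Every repeat whose deletion fails to reduce recovery will be purified and tested alone against both purified adaptors before we classify it.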